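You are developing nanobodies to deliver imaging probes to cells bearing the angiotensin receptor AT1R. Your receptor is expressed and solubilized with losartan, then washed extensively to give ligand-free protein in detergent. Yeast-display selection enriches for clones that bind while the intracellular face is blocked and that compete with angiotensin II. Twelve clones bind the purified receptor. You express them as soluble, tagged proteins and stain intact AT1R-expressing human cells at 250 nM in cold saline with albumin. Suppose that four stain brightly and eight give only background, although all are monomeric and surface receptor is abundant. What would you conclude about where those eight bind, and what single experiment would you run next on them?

A blank stain shows that little nanobody remained on the cells under these conditions, which does not itself locate an epitope. Low receptor abundance and aggregation are excluded by the stated facts, and the four bright clones show that the detection scheme works.

One explanation is an inaccessible epitope, either cytoplasmic or normally buried in lipid. An intracellular binder could compete with angiotensin II allosterically, so competition does not prove extracellular binding. However, selection with the intracellular face blocked weighs against this for eight of twelve clones. Binding beside the blocker or to detergent-exposed surfaces remains possible, but would less readily explain competition.

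A second explanation is weak affinity. Yeast display is multivalent, whereas a soluble monomer can dissociate during washing. Staining at 250 nM does not exclude this, and it could account for some clones.

A third is that the epitope faces outward but the receptor is in the wrong state. The purified protein was produced with losartan, and its ligand-free status is inferred from washing. Losartan binds reversibly, so extensive washing should remove most of it, but residual occupancy has not been measured. Even truly empty receptor in detergent may favor an inactive-like conformation that is rare in membranes. Clones recognizing either form would pass the intracellular block, compete with angiotensin II and fail on untreated cells. Adding losartan tests both possibilities, and rescue on intact cells would establish extracellular access. Permeabilization would be less informative, since it tests the site already selected against and can disturb receptor conformation.

The eight should remain unmapped, with an extracellular, state-dependent epitope the leading but unproven explanation. Repeat the intact-cell stain with and without 10 µM losartan, preincubated and maintained through the washes, including receptor-negative cells. Receptor-specific rescue would identify extracellular binders that need the antagonist-bound state, while continued background would leave their location unresolved.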